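Seeing almost no targeted neurons in an adult fly, you might assume that the death gene hid had removed them throughout development. But killing and clearance take days, and lingering material possibly keeps guiding neighbors, masking the neurons' influence. A tool's reach must be established for the relevant cells at the relevant time.

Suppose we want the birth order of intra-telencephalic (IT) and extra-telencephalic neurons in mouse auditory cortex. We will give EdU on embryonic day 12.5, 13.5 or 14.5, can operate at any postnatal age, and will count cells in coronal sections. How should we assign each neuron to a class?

You could trace subcortical axons and call everything else IT. But untraced projection neurons, like those surviving fly cells, would have escaped your tool unnoticed. In somatosensory cortex, small internal capsule injections mainly label day 13.5 neurons and miss the non-callosal day 12.5 cohort, which can invert the apparent order. Suspect that here too.

Instead, label IT neurons themselves, while their transient callosal axons remain. On postnatal day 5, saturate the corpus callosum with 0.5% fluorescent cholera toxin B, starting with two sites of 460 nl each. Pilot the coordinates for auditory axons, checking for broad upper-layer filling and almost no overlap with subcortical tracing. Then score callosally labeled neurons in the opposite hemisphere as IT on day 10.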